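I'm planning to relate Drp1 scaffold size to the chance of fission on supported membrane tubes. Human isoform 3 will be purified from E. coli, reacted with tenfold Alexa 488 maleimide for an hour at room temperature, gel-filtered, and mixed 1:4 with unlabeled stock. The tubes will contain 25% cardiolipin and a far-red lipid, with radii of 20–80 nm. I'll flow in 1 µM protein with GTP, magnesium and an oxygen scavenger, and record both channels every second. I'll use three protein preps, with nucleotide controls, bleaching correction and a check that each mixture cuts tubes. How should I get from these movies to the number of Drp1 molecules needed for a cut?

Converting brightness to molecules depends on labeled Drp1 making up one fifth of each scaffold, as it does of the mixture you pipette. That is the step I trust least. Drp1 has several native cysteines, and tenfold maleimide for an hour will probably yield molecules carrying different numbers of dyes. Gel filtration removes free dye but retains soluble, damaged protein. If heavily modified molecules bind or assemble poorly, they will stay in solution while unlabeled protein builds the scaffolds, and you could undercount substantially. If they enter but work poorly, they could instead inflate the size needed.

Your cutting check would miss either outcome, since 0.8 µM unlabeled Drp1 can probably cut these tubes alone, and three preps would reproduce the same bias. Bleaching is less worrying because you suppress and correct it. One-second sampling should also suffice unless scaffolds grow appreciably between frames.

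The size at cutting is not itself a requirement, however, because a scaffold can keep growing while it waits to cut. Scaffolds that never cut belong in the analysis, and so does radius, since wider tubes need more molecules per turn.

What test could the labeled protein pass only by working itself? Varying its share is weak evidence, because a consistently excluded probe still gives brightness roughly proportional to that share while unlabeled protein does the cutting. It has to be tested alone.

Before the main series, compare undiluted labeled stock with wild type for binding to tubes after a wash, and for GTPase rates with and without cardiolipin liposomes. Labeling outcomes can differ between labs, so let your own preps decide. If binding or lipid stimulation is lost, change the dye or attachment site and repeat those assays.

With a probe that passes, confirm that the mixture cuts like unlabeled Drp1 at matched radii. Estimate counts by dividing background-subtracted scaffold intensity by single-dye brightness and the mixture's mean dyes per monomer. Fit cutting probability against count and radius for all scaffolds, and report the count giving a 50% chance of fission within a stated time.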